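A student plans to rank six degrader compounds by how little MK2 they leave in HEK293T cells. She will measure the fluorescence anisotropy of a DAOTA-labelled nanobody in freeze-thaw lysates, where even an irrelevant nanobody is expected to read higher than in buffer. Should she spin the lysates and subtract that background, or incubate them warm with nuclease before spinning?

**Which preparation should she choose?**
She should choose the incubation. Spinning alone leaves high but reducible background, probably from soluble DNA and RNA. Adding UltraNuclease (2 µL per 10^7 cells) for 1.5 hours at 37 °C before the spin lowers it.

**Why does subtraction fall short?**
It cannot restore lost signal window, so the best degraders could all appear to leave nothing.

**What should precede the ranking?**
She should run iced and enzyme-free warm controls, since warming itself may contribute, and confirm that MK2 survives. Then she should set her detection limit from treated, target-free lysate at the same concentration.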